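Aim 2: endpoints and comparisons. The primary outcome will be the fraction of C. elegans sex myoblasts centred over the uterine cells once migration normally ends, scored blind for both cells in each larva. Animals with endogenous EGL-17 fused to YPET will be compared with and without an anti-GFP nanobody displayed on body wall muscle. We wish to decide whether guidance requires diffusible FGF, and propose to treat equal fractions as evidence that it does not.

The proposed decision rule is withdrawn. This muscle trap does not visibly collect EGL-17::YPET and leaves positioning normal despite a real requirement for dispersal. An arm will support inference only through its effect on the ligand.

The main comparison will instead use single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, a receptor sink, against no-sink controls. Both groups will carry endogenous egl-17::mNeonGreen and a myoblast marker. Well-fed larvae raised at 20°C will be mounted in 0.1 mmol/l levamisole on 3-5% agarose and imaged by sensitive spinning disk within 1 h, with gut autofluorescence subtracted as needed.

We will report ligand on muscle, myoblast ligand content matched for stage and position, and final position. Depletion is partial, so sample sizes will assume that about half the cells are misplaced. Correctly placed cells also contain less ligand and will not count as normally exposed.

The conclusion on dispersal will rest on reduced ligand content together with increased mispositioning in the sink group, and the nanobody comparison will be excluded from it.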